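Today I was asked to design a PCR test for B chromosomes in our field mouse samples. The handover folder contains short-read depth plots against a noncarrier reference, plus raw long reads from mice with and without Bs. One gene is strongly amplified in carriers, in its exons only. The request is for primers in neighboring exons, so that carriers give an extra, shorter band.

Normally I would assume a retrocopy and order those primers, but complete copies give the same plot when their introns are too divergent for short reads to map. My short band might never appear. I will first align the long reads genomically, looking for carrier excess across variant-rich introns. Because that pass can miss real retrocopies, I will separately run candidates, clipped and unmapped reads included, through splice-aware GMAP. If exons join directly, the requested design stands. If I find divergent introns, I will place carrier-specific primers there.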